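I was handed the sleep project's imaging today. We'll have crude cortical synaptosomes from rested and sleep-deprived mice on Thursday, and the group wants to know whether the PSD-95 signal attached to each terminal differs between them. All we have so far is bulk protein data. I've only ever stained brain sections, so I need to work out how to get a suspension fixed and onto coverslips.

I'll fix in PBS with 2 mM EGS, ethylene glycol bis(succinimidyl succinate), for 10 minutes, then add glycine to quench. My usual formaldehyde would clump free synaptosomes even if kept short, cold and quenched, crediting terminals with their neighbors' PSD-95. An hour on positive polylysine glass will hold these negative particles, so I can skip spinning or crosslinking them on. They also aggregate unfixed, which means few pelleting steps and no waiting around. Before I trust any pairs, I'll dye two aliquots differently, process them together and look for two-color particles.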